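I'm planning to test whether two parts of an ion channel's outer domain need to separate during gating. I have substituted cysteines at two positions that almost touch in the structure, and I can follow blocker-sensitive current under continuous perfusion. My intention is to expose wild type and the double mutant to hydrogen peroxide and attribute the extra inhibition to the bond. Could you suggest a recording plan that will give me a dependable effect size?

Your only control lacks both engineered thiols, so it cannot show what peroxide does to either one alone. A lone cysteine can mediate substantial inhibition that DTT will not undo, and you would be counting that toward the bond. Make both single mutants and carry all four constructs through each treatment.

Begin with 10 mM DTT for two to five minutes to detect spontaneous bonds. If you find any, reduce and wash before linking.

For the main measurement, give fresh cells 1 µM copper sulfate for about 40 seconds, which can join the pair while leaving controls untouched. Try wild type first, since some channels are copper-sensitive and this dose is supported by just one pair. The change should require both cysteines, remain after washing, and reverse with one minute of 10 mM DTT. Copper might catalyze a disulfide or bridge the thiols, and reversal cannot tell you which.

On other cells, run 0.045% peroxide for three minutes, a one-minute wash and two minutes of DTT. Choose the reagent with the quieter controls. Defining R as current after treatment over current before, calculate R_expected = R_single1 × R_single2 / R_wildtype, and report 1 − R_double / R_expected as approximate whole-cell inhibition.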